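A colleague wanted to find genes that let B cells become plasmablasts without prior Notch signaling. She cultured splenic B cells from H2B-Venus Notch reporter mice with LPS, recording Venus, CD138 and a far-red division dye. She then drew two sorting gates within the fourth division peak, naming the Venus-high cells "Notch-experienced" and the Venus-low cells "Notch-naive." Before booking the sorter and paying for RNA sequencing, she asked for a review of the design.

Matching divisions is sensible, but it does not justify those labels. At equal division number, cells further along plasma cell differentiation are more often Venus-low. Her comparison could therefore return a plasmablast signature and misattribute it to a lack of Notch experience. Moreover, about half of marginal zone cells, a Notch-dependent population, are dim before culture. They retain high Hes1 and appear especially primed to differentiate, so their descendants may be common in her "naive" gate.

She should make five checks before sequencing.

1. Examine Venus in fresh follicular and marginal zone cells separately. Split any bimodal histogram at its valley, and report the dim percentage and the bright peak's median.
2. Plot Venus against the division dye after stimulation. Most cells should fade, with a small subset staying bright.
3. Divide the fourth peak into CD138 bins and calculate the Venus-low fraction of each. This matters most and needs only her existing files. A rising fraction means that her gates also separate differentiation stages.
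4. Measure Hes1 or Dtx1 in dim and bright cells. High expression challenges the "naive" label, although other pathways also regulate these genes. In plasma cells, Notch2 and its targets fall too, which supports real shutdown but does not exclude earlier signaling.
5. Culture sorted bright and dim founders separately. Compare Venus after n divisions with F0/2^n, where F0 is the starting signal, subtracting background throughout. Lower values suggest extra loss, and higher values suggest new synthesis. Omit generations whose predicted signal does not exceed background.

The last check is a proposed control. The evidence is correlative and comes from one mouse line, and no mechanism of extra loss is established.

She can then sequence cells matched for starting subset, division and CD138, calling them simply Venus-high and Venus-low. Claiming Notch independence would require perturbing the pathway.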